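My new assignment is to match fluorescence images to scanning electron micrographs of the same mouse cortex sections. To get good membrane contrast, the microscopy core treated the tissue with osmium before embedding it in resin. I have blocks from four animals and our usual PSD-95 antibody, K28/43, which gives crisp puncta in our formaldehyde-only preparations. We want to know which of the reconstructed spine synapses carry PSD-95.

The osmium means I cannot rely on our experience with this antibody. After that treatment, K28/43 gives dense nonspecific labeling, so spines would look positive through chance overlap. The failure is particular to the clone, and its siblings K28/38, K28/74, K28/86 and K28/91 work in osmicated tissue. My main job is to test them on our own blocks.

First, I will obtain those four and leave the protocol alone. Lighter fixation could compromise other targets, and removing resin would damage the ultrastructure we want to see.

Second, I will run a dilution series of each on consecutive 70 nm sections from several animals. I will co-label with synapsin and an independent PSD-95 antibody, checking that these references also tolerate our processing.

Third, I will look for puncta that span at least two sections, face presynaptic labeling, and avoid nuclei and inhibitory synapses. Autofluorescent granules get excluded.

Fourth, with synapses defined by the reference marker, I will calculate two scores. Sensitivity is synapses detected divided by volume. Specificity is synapses detected divided by all of the candidate's puncta. I need both, since an antibody that sticks everywhere hits plenty of synapses.

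If all four disappoint and I end up with dozens of archived siblings, I can prescreen on cells. I would transfect about half of a COS-1 culture with PSD-95 and a marker, wait three days, then pellet, fix, osmicate and embed it like the tissue. I would stain 400 nm sections in 96-well plates, score selective labeling of marked cells from 0 to 4, and advance those scoring at least 2. I should expect only somewhat over half to work on brain, so the tissue test still follows.

Finally, if surprisingly few spine synapses label, I will repeat the stain with a second working clone before calling that biology.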